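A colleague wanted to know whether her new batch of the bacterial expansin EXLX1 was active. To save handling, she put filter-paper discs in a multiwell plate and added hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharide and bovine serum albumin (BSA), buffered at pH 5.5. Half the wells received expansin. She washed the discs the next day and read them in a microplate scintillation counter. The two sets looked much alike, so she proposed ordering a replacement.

She should keep the batch for now. Her buffer matches HTG's optimum, but at pH 5.5 even sound expansin gives little or no detectable stimulation. Moving from vials to plates leaves that problem in place. The boost is expected to be strongest at pH 4.5 and moderate at pH 6 to 6.8.

She should set up a new plate at pH 4.5, 5.5, 6 and 6.8, with triplicate wells of expansin and of buffer at each, plus inactive-HTG blanks. Fresh expansin of known activity should run alongside. After subtracting the blanks, she should calculate R = counts with expansin / counts with buffer. The pH at which the fresh protein gives the largest repeatable R, with counts well above background, is the one at which to judge her batch.

She was right to include BSA. It appears to keep HTG from sticking to cellulose, a benefit that any added protein might otherwise supply. Real stimulation survives extra BSA. The pH pattern is unexplained and rests on limited evidence, so her own plate should settle the choice.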